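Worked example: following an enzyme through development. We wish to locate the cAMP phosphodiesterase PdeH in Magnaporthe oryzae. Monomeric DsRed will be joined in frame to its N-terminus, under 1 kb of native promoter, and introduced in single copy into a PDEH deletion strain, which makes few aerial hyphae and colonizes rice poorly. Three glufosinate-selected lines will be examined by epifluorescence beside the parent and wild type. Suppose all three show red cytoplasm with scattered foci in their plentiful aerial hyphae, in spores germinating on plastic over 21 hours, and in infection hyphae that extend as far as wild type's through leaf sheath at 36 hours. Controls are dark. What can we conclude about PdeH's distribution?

Your lines differ from wild type in carrying a tagged enzyme at a new genomic site, so the first concern is whether the fusion behaves like PdeH. The deletion background tests this well. The parent makes few aerial hyphae and colonizes poorly, whereas all three lines recover both traits. A seriously misfolded or misplaced enzyme would be unlikely to do that, and agreement between lines argues against insertion effects.

Your controls also lack DsRed, so their darkness excludes autofluorescence without cancelling artifacts of the tag itself. Aggregation could produce foci, but a monomeric tag expressed in single copy from the native promoter makes that unlikely. Cleavage could give diffuse red signal while freeing active enzyme, but most of the fusion would have to be cut to overturn the pattern, and nothing here suggests that. An anti-DsRed blot would check it.

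You can reasonably conclude that a functional PdeH fusion is present in aerial hyphae, germinating spores and infection hyphae, and is mainly cytoplasmic with scattered foci at the stages examined. That is the likeliest distribution of the native enzyme too. Identifying the foci would take compartment markers, and epifluorescence leaves room for a minor membrane or nuclear pool.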